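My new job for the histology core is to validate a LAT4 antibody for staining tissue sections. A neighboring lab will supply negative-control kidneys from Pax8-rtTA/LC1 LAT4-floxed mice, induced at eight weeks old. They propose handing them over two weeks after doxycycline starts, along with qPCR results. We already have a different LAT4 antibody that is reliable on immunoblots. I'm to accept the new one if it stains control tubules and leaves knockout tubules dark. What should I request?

A negative control has to lack the antigen, and these kidneys won't. Two weeks in, LAT4 transcript is all but gone while something like two thirds of the protein is still in cortex. A perfectly specific antibody would stain those tubules, and I would reject it for being right.

So my main request is a later handover. I'll ask for knockouts and control littermates to drink 2% sucrose with 2 mg/mL doxycycline for ten days, replaced at two- to three-day intervals, and to have a booster on days 28–30. Harvest should be five weeks from the first dose. That leaves roughly a tenth of the cortical protein.

Next I need evidence of depletion that doesn't rely on the antibody under test. From a few animals of each genotype, I'll fix one kidney and dissect the other. Medulla loses LAT4 ahead of cortex, so only cortex goes into my measurement. Half of each sample is for qPCR. The other half becomes a membrane fraction, which I'll probe with our trusted antibody and normalize to β-actin. One minus the knockout-to-control ratio gives me the loss.

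I'll accept the tissue if mRNA and protein are each reduced by about 90%. If the mRNA alone meets that mark, I'll ask for another harvest two to three weeks on, which means they should keep some mice in reserve. If both stay high, they'll need to check recombination and induce again.

Then I can co-stain with the new antibody and one against B0AT1 to pick out proximal tubules, imaging both genotypes at identical settings. Since a little LAT4 will remain, I'm looking for a large drop in staining that agrees with the blot, and I won't fail the antibody over a trace of signal.

I'll write to them today and ask for boosted, five-week kidneys with matched controls.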